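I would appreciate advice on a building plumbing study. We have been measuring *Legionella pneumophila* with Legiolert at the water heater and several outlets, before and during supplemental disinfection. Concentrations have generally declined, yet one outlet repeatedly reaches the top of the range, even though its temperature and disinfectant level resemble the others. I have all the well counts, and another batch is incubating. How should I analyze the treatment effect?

The telling detail is that a single outlet keeps saturating under the same conditions as its neighbors. It may harbor *L. pneumophila*, but another bacterium established there could produce identical brown or turbid wells at every visit. Repetition, dilution, and routine controls cannot separate these explanations.

Your priority is to verify the incubating batch before disposal. Once it is read, number the positive wells on every tray, draw a random selection covering both sizes, and sample them under BSL-2 containment for species-specific PCR. Include every location, because genuine positives at the heater cannot vouch for an outlet.

Set the sample size beforehand. A perfect result from n wells puts the true-positive fraction above 0.05^(1/n) with one-sided 95% confidence, which means 55% for five wells or 74% for ten.

Where the result is perfect, state the most probable number (MPN) together with n. Anywhere else, either test all remaining positives and derive a new MPN from confirmed large and small wells, or list the sample as unquantifiable. A proportional discount is invalid because MPN does not rise linearly with well count, and a full tray sets only a minimum.

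Then investigate the discrepancies. Subculture PCR-negative wells on buffered charcoal yeast extract agar, retest the colonies, and identify recurrent organisms through 16S rRNA gene sequencing. On your next visit, draw roughly one liter per location and concentrate what the trays don't use for plating and qPCR. Interference is likely where saturation accompanies negative plates and intermittent qPCR signals. A qPCR signal with negative culture may instead represent dead or nonculturable cells.

Finally, estimate the treatment effect from confirmed values alone. Readings from discarded trays remain presumptive, including your baseline, so resample and state that limitation. Should this outlet prove misleading, *L. pneumophila* could still persist there or elsewhere in the building.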